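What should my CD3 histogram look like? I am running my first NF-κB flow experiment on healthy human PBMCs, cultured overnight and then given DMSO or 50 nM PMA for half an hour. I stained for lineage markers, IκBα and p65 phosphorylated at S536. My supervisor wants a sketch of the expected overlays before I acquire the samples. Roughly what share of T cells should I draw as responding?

Most people borrow the PMA-plus-ionomycin rule and sketch a partial response, but that rule concerns outputs such as cytokine production. For early NF-κB signaling, PMA's stimulation of protein kinase C suffices.

Draw essentially all T cells responding, with one peak shifted left of DMSO for IκBα and right for S536. Do the same for B cells, and leave monocytes near baseline. Shift sizes need checking in your hands, and the peaks may overlap. Should you find a big unmoved T cell peak, investigate your PMA, incubation temperature and fixation.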